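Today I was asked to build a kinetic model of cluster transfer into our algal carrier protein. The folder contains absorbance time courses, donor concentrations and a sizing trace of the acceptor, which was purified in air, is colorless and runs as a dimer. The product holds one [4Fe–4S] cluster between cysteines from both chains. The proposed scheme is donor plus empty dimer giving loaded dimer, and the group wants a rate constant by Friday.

Traces like this arise when a protein emerges from purification without cluster, having met plenty of other metals along the way. The chains might pair by themselves, or something colorless like zinc might bridge their cysteines. In the second case, my scheme has assembly backward, and my constant could partly describe metal release. A good fit would not expose that.

I therefore need the acceptor stripped before I fit anything. I'll request 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, followed by sizing alongside an untreated control at the same concentration under reducing conditions. I also want a folded mutant with its bridging cysteines changed to alanine, and anaerobic cluster add-back after chelator removal. I am only inferring a metal, so elemental analysis should bracket the treatment.

If stripped protein and mutant are monomers, and add-back produces colored dimer only in wild type, we must repeat the time courses with stripped monomer. My scheme will then consume two monomers per cluster. If the dimer withstands mutation and proven metal removal, I can keep the proposed scheme. Either model describes the test tube, since cellular partners could change things.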